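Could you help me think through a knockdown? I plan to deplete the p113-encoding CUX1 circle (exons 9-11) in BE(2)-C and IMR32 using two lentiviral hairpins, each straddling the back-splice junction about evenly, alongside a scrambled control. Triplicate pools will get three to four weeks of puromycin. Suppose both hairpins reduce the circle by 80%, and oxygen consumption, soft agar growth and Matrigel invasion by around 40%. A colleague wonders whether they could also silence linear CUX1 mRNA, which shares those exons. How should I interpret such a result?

Hairpin knockdown was developed on linear mRNAs, where you can choose a unique site of about 21 nucleotides and confirm the phenotype with a second, unrelated site. Your circle offers only one unique site, so it is worth asking how much of that logic carries over.

Discrimination from linear CUX1 should hold. Efficient Argonaute cleavage needs pairing through the seed, across the centre and well into the guide's other half. An evenly straddling guide finds only about ten matching bases at the start of exon 9 or the end of exon 11 in the linear message. The neighbouring exon would have to extend that match by roughly five or more bases to matter, which is unlikely and easily checked against the exon 8-9 and 11-12 junctions. A seed match remains, but such sites in coding sequence usually repress weakly, and weeks of selection will not make them good cleavage substrates.

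Independence carries over less completely, because your hairpins necessarily overlap. However, most off-target repression depends on the seed, and a shift of even two or three bases largely changes the targets. Provided the seeds differ, a shared off-target producing similar effects with both is much less likely than the intended knockdown.

I would therefore read the result as good evidence that the circle supports respiration, anchorage-independent growth and invasion in both lines, with silencing of linear CUX1 an unlikely explanation. You can answer your colleague directly with qPCR outside exons 9-11 and a blot for full-length CUX1, both of which I expect to be essentially unchanged. Knockdown removes the RNA and its product together, so to attribute the effects specifically to p113, confirm that the protein falls and compare rescue by a hairpin-resistant p113 construct with a version that cannot be translated.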